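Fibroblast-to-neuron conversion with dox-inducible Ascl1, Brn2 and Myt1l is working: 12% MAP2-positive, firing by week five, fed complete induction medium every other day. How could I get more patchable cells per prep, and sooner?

I'd add small molecules during conversion and then co-culture with astrocytes, since the first mainly raises yield and the second speeds maturation. Assuming these are human cells, I'd try the following.

- For the first two weeks, add 10 µM SB431542, 100 to 500 nM LDN193189 and 2 µM CHIR99021, with 5 to 10 µM forskolin.
- Add primary mouse astrocytes around days 7 to 10, which avoids replating fragile neurons. Use 1 to 2 µM Ara-C briefly if dividing cells take over.
- From week two, move gradually to BrainPhys with B27 and 10 to 20 ng/ml each of BDNF, GDNF and NT-3. Switch to half changes, keeping dox on for about three weeks.
- Start with low-passage fibroblasts and select for transduced cells if your vectors allow it.

Compare your current protocol with small molecules, astrocytes and both in one prep, patching at weeks three and four. If yield stays low, add NeuroD1, or REST knockdown for adult donor cells.

A synapsin promoter fluorescent reporter also saves time at the rig, because bright cells with round somata and long processes are the likeliest to fire.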